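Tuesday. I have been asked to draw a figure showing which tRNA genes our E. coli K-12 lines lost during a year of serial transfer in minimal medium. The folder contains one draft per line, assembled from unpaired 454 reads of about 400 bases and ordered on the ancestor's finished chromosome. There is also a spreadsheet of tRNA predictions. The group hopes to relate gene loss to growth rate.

If I subtract each draft from the finished ancestor, I will invent about forty deletions per line. Such assemblies keep only about half of the 86 genes, however deep the coverage. Whole tandem arrays drop out at contig breaks, together with most rRNA operon tRNAs, so even finding no copies proves nothing. I will align the drafts and label absences at those repeats as unresolved. Only isolated genes missing from unique sequence go on my candidate list for confirmation. Scoring the arrays will need spanning reads or PCR before I compare anything with growth.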